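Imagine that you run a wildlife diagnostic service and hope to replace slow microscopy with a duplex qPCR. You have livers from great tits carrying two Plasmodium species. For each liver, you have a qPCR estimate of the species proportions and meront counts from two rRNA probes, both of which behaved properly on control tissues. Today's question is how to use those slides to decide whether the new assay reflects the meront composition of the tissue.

Check every liver against a genus-wide probe before you treat its slides as a reference. Put the genus section between the two species sections, count meronts in matching areas, and ask whether the species densities, A and B, add up to the genus density, G.

Why might they not? Your controls showed that each probe can find its target and ignores its relative. They never showed that it finds every meronts' worth of signal in a mixed infection. Calibrate against A/(A + B), and you may build the probe's losses into your qPCR. Those losses come and go between specimens, so spot checks won't do.

If the totals agree as closely as repeated genus sections do, use the simple share. If the sum is clearly too high, investigate the staining. If it is too low, label 1 − (A + B)/G unassigned. Your reference is now an interval, from A/G to 1 − B/G, provided there are only two species and the genus probe sees them equally.

Say that interval runs from 30% to 80%. A qPCR result inside it is compatible with the slides, but hardly confirms the assay's accuracy.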